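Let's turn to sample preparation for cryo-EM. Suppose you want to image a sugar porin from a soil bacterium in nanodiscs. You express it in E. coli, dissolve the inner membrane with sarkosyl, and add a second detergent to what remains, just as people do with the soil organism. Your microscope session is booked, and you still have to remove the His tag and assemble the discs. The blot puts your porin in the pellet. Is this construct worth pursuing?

You can't tell yet, because you have only measured solubility after sarkosyl. That first wash can strand a porin which the very same second detergent would have pulled out of untreated membranes. And a recipe proven in the original bacterium may fail once you change hosts.

So go back one step. Take total membranes, give half the sarkosyl wash, and leave half alone. Try 1% SB3-14 and 5% Elugent separately on each, overnight in the cold. Spin for an hour at 100,000 × g and blot matched amounts of every fraction, wash included.

If only the untreated half releases your porin, drop the sarkosyl. Nickel columns and gel filtration will deal with the inner membrane proteins. Think ahead, though: SB3-14 can kill TEV activity, so try a small digest before choosing your detergent. Once the protein is pure, assess folding by oligomer size and by running boiled and unheated lanes.

Should you always skip sarkosyl? No. The evidence is slim, and plenty of porins tolerate it. Your split sample tells you about yours.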